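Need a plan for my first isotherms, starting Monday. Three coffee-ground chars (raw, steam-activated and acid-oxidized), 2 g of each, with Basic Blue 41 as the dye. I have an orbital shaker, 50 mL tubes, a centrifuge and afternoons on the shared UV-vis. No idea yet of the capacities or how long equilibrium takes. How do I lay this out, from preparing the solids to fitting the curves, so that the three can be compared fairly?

Run a small pilot first, then the isotherms the following week. On Monday, sieve all three chars to the same fraction, say 100 to 250 µm, wash to steady pH and dry overnight at 60 °C.

Use 20 mg in 20 mL throughout, in 5 mM phosphate at pH 6, since the acid-oxidized char could otherwise shift the pH. Shake the tubes on their sides at 150 rpm, in the dark at constant temperature. Pilot 50 and 500 mg/L at 4, 24, 48 and 72 hours, which takes 160 mg per char. Adopt the time after which the slowest char's uptake changes by under 5%, extending if needed.

Scan the pilot supernatants too. Even after washing, char oxidized with nitric acid can shed brown fragments that appear to bind some dyes and shift their peak, which can mimic uptake despite blank subtraction. If the blank-corrected peak differs in position or shape from dye alone, leave that char out of the comparison until you can measure its dye another way, such as HPLC checked by spike recovery.

Then run eight concentrations in triplicate (480 mg per char), aiming for about 20 to 90% removal. Include dye-only controls for wall losses and char-only blanks for leached color. Spin at 4,000 g for 15 minutes, pipette off the supernatant and record its pH. Read at the peak near 610 nm, diluting into your calibration range.

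Calculate uptake as q = (C0 − Ce)V/m, and fit Langmuir and Freundlich models by nonlinear regression, with confidence intervals. Compare the chars at the same equilibrium concentration, and quote maximum capacity only where the curve levels off. Use one bottle of dye throughout, because dye content varies between lots.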